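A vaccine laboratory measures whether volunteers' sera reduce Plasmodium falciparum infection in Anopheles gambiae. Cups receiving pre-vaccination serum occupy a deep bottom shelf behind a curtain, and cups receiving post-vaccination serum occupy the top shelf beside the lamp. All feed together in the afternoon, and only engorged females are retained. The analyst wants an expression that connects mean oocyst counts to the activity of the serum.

Write the expected count as μ = B × L × (1 − e), where B is the feed's baseline, L is a lighting multiplier, and e is the fraction blocked. Dividing the groups cancels B:

Apparent efficacy = 100 × [1 − (1 − e) × L(treated)/L(control)].

This equals 100e only when the multipliers match. In Anopheles coluzzii, darkness from hours before feeding until the next morning raises counts and prevalence, even at the same feeding hour with similar meals. Selecting engorged females therefore does not cancel L. With darker controls, the ratio falls below one, and inactive serum shows positive efficacy.

To make the ratio one, keep all cups dark for three hours beforehand, under foil during feeding, and enclosed for about 18 hours afterwards. Put both sera on each shelf.

For Anopheles gambiae, this direction is only an expectation. Estimate L by splitting each cohort and culture between dark and lit cups in one incubator over several feeds. Fit negative binomial counts and binomial prevalence, with lighting fixed and feed and cup random.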